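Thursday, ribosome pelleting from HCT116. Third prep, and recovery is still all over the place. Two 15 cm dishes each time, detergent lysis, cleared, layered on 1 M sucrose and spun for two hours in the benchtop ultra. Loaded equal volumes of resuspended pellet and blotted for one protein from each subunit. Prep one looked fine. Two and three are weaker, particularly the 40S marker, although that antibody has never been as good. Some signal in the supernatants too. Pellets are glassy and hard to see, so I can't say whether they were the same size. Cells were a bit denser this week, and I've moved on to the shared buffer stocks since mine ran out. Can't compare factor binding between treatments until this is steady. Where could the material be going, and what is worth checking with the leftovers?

I'm probably leaving 40S subunits in the supernatant or cushion. Denser cells have fewer polysomes, low magnesium or EDTA in the shared stocks would split ribosomes, and free subunits pellet slowly. I could also be losing or incompletely resuspending those glassy pellets.

I'll blot matched proportions of input, supernatant, cushion and pellet on one membrane, and compare pellet A260 and 18S/28S ratios with prep one, which bypasses the weak antibody. Respinning the supernatant will reveal unpelleted ribosomes, while rinsing any saved tubes with SDS buffer will reveal unresuspended material. If the stocks contain more EDTA than magnesium, I'll trust the rRNA over the blots, since markers such as RPS10 can come off their subunit and stay in the supernatant.

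Next time, I'll harvest at 70% confluence, make fresh buffers with 5-10 mM magnesium and 100 mM KCl, and spin for four hours. I'll mark the pellet side, resuspend for 30 minutes on ice, and load equal A260.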